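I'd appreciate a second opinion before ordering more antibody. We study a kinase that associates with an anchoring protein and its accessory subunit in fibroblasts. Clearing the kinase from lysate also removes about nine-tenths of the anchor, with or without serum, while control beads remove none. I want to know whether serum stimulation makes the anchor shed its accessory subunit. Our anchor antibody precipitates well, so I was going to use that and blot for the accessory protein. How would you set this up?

Your anchor antibody will do the job. The choice of bait becomes critical when a kinase occupies a tiny share of a complex. A subunit pulldown then buries any local change under all the unbound copies, and you need to isolate the kinase to see it. Your depletion shows that most of the anchor is already kinase-bound in both conditions. If half of those complexes shed their accessory subunit, your signal would drop by nearly half, which a careful blot can resolve.

Prepare starved and stimulated lysates with phosphatase inhibitors, and precipitate the anchor from equal amounts of protein. Run nonspecific IgG in parallel. Probe the inputs and eluates for both subunits, keeping exposures within the linear range. Divide the accessory signal by the anchor signal in each eluate, and compare conditions across independent cultures.

A reproducible decrease with stable inputs supports shedding, and you can then add a kinase inhibitor to test whether its activity is responsible. A flat ratio would be real evidence against a large effect.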